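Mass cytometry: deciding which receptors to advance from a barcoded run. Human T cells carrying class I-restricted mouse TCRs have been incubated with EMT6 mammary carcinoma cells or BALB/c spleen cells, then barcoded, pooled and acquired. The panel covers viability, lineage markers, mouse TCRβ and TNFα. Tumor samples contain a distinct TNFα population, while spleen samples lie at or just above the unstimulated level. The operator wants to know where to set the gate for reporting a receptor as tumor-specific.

**Problem.** No TNFα gate can support that report. A TCR that recognizes normal spleen cells may produce almost no TNFα while clearly exposing the degranulation marker CD107a. Normal cells probably present enough antigen for degranulation but too little for much cytokine production. Changing the detector does not remove this difference.

**Remedy.** Repeat the coculture with CD107a as the deciding channel. Restaining fixed samples will not recover its transient surface exposure.

1. Coexpress mouse CD8α and CD8β with every TCR, since human CD8 works poorly with mouse MHC.
2. Set candidates and several irrelevant TCRs against medium, EMT6, fresh splenocytes and cultured splenocytes. Culture may change which self-antigens are displayed.
3. Include a known TCR with its peptide serially diluted onto splenocytes. This locates each channel's detection limit, which a saturating dose cannot do.
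4. Add metal-tagged anti-human CD107a as the cells are mixed. Add brefeldin A and monensin one hour later.
5. At five hours, stain for viability, human and mouse CD45, human and mouse CD8, mouse TCRβ and intracellular human TNFα. Select live human singlets carrying the introduced receptor and coreceptor. Mouse CD45 replaces a fluorescent dye for excluding splenocytes.
6. For each marker, subtract the larger of two values: the same TCR in medium, or irrelevant TCRs on the same targets. Flag the receptor if either marker repeatedly exceeds this background by three standard deviations of the negative controls. CD107a suffices by itself. Do not transfer a TNFα fold-change cutoff, because the backgrounds differ.
7. Verify weak signals by blocking or deleting MHC class I.

**Reporting.** Write "provisionally tumor-specific" only when both channels are negative on normal cells and the controls work. Other tissues remain untested. The CD107a advantage rests on a few similar receptors, so use the titration to check it with your metal conjugates.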